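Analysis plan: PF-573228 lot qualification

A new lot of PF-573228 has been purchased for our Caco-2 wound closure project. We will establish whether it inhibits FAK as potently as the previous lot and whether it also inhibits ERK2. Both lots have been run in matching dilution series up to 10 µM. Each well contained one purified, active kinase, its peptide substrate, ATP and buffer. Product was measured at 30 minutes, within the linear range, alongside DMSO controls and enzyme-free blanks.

We will fit an ordinary concentration-response curve for each lot against each enzyme, using the single 30-minute reading. Percent activity will be calculated as 100 × (treated − blank)/(DMSO − blank). Four-parameter logistic fits will provide IC50 values, and the lots will be compared by their FAK IC50 ratio and its confidence interval. If ERK2 activity stays above half throughout, its IC50 will be reported as greater than 10 µM.

We considered adding early and late measurements to detect ERK overshoot. That concern applies to living cells. In serum-fed Caco-2 cultures, this compound can increase ERK phosphorylation by one hour and sustain the increase at 24 hours, despite reducing FAK phosphorylation and movement. These wells each hold one isolated enzyme, with no signaling network to produce such a response. One reading in the linear range therefore answers the question.

Qualification will make no claim about cellular phospho-ERK. Because it rises, falls or stays level depending on the system, anyone taking this lot into cultures should check it there at both times.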